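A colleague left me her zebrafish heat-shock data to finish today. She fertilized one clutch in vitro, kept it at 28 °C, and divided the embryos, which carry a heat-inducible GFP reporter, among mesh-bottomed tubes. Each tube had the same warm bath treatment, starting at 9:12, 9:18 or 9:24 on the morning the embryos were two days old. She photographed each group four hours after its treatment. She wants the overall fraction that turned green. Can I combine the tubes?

Those staggered starts make me pause, because a few minutes can matter greatly when heat is used to double a zebrafish genome. A newly fertilized egg passes quickly from converging pronuclei into mitosis, and it withstands heat best in a gap of about two minutes after fusion, roughly 18 minutes after fertilization. In that kind of experiment I would keep the start times separate and follow the embryos' health, whatever their cleavage counts suggested.

But these numbers are times on the wall clock, and the embryos were two days old. Pronuclear fusion and the first mitosis were long past. A twelve-minute spread now leaves all the groups at essentially the same stage. They also had equal heating and an equal wait before imaging, and fluorescence is the very thing she wants to know about.

I will pool them as usual. After a routine look at each tube for handling mistakes, I will divide the total number of green embryos by the total treated and report the counts, noting that they describe one clutch.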